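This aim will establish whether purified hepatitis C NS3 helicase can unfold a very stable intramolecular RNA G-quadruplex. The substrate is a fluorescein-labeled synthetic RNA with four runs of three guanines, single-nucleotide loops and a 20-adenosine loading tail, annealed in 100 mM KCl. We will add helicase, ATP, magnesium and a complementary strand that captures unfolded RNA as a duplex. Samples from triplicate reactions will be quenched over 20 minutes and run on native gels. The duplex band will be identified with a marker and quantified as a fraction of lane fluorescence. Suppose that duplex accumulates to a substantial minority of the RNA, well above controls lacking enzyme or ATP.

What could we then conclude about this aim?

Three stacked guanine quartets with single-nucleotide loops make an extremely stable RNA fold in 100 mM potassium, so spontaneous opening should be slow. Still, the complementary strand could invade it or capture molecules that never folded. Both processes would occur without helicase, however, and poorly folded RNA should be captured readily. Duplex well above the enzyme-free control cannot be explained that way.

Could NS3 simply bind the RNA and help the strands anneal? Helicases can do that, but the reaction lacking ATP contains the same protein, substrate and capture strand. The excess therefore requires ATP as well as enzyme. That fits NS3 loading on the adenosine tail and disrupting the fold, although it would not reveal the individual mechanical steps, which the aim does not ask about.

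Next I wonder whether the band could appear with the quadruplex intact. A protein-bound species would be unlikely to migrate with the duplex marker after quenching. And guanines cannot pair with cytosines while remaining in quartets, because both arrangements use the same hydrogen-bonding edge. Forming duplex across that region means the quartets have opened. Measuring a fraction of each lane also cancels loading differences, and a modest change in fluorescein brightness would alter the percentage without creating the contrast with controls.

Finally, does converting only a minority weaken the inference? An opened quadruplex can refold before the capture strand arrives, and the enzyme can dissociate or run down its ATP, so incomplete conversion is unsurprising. But a minority is also what I would see if the preparation held two folded forms and only one yielded. Must every quartet come from a single strand? Guanine runs can bond just as well with runs on other molecules, so annealing in potassium could produce some intermolecular quadruplex. That form could resist capture in both controls, carry the same loading tails and give an identical duplex once opened. If it held a third of the RNA, it could supply all the product while the intramolecular fold stayed intact. I cannot tell from the sequence how much forms or which form NS3 prefers. However, an assembly of several strands should run more slowly than the compact monomer, so the gel can show which band is consumed.

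We could conclude that NS3 uses ATP to open something in the preparation, but the aim would remain unproven. I would assign the bands using RNA annealed alone in potassium and in lithium, then follow every species as a fraction of the whole lane. Intramolecular unfolding is supported only if its own band falls more than in the controls.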